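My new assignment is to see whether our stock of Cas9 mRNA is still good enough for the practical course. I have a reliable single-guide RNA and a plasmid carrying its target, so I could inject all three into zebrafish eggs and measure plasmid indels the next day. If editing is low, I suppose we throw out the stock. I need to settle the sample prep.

With Cas9 ribonucleoprotein, whole zebrafish lysate undercounts plasmid editing, going by bench experience without a documented comparison. The mRNA format is untested, so I can't condemn our stock on that readout. I'll inject my reliable guide and split the batch, lysing half whole. The other half I'll homogenize cold, pellet, and spin twice through 1 M sucrose (5,000×g, 8 minutes, 4°C) before extracting DNA. If the mRNA works, I expect clearer editing in the nuclei. I'll judge the stock from that fraction and keep it if indels are clear there.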